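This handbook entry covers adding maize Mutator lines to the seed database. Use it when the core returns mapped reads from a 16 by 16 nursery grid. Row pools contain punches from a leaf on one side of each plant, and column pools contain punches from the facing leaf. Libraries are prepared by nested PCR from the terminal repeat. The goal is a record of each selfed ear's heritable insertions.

1. Add reads from both ends at one coordinate, and keep one-ended sites. Junctions amplify so unequally that deep sequencing often misses one.
2. Normalize for pool totals and set a low threshold from unrelated pools. Never require heterozygote-like abundance, because counts mainly reflect junction efficiency.
3. Record sites passing in exactly one row and one column. An insertion's recovery repeats between pools, whereas somatic events should reach only one leaf.
4. Check progeny, including those of faint and one-ended entries, because agreement implies inheritance without proving it.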